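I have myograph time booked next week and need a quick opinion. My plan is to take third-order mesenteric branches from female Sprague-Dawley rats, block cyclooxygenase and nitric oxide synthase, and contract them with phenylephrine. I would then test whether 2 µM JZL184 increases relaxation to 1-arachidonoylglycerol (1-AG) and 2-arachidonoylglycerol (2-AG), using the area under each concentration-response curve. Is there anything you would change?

Use 300 nM JZL184 for 40 minutes, and add an inhibitor-only control. That concentration enhances relaxation to both isomers in your preparation. At 2 µM, the inhibitor may itself relax the artery, inflating your areas or leaving too little contraction to measure.

For the control, give contracted segments either JZL184 alone or matched vehicle, in a few pairs. Watch them for the incubation plus a whole curve's duration. Extra loss of tone with JZL184 means lowering the concentration and checking again. If tone holds equally, run both isomers at 300 nM inhibitor.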